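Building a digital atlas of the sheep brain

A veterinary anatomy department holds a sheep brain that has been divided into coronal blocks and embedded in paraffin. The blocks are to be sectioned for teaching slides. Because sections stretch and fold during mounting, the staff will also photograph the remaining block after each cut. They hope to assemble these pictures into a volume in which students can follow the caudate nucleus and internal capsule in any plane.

Paraffin transmits light, so a photograph taken squarely records structures below the cut as well as those on it. Viewing the polarized surface reflection at Brewster's angle excludes this depth, but exact alignment yields faint anatomy covered in knife lines. The reflection probably records mostly the finish of the wax. Useful contrast lies a few degrees away, and is found as follows.

1. Mount the block with its long axis horizontal, and trim until gray and white matter are exposed.
2. Place a broad, uniform lamp to one side and a camera with a telecentric lens to the other. Set both at θ = arctan(n) from normal, about 57° for the refractive index n of wax. Orient a polarizer on the camera to pass s-polarized light.
3. Leaving camera and polarizer untouched, raise the lamp a few degrees and point it down at the block. Photograph the same face at several offsets. This step matters most.
4. Select the strongest contrast with negligible buried tissue visible. Dominant stripes indicate too little offset, and submerged outlines indicate too much. Tolerate some striping, since moving far enough to erase it readmits deeper structures.
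5. Secure the lamp and identify the tissues by anatomy. Their brightness order can invert, so review intensity rules after any adjustment.
6. Photograph a grid in the cutting plane and fit an affine transform to undo foreshortening. Collect the series, aligning frames only by translation along the microtome's travel.
7. Try normalizing each column against its neighbors and, separately, masking the stripes' Fourier band while sparing the center. Combine each with median filtering and retain the cleaner result.
8. Reslice the stack orthogonally. Smearing along the cutting depth suggests show-through. Confirm boundaries on matching stained slides.

The lighting advice rests on limited qualitative experience, and its mechanism is unconfirmed. Inversion is known from human tissue, so use the photographs from step 3 to see how sheep tissue behaves.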